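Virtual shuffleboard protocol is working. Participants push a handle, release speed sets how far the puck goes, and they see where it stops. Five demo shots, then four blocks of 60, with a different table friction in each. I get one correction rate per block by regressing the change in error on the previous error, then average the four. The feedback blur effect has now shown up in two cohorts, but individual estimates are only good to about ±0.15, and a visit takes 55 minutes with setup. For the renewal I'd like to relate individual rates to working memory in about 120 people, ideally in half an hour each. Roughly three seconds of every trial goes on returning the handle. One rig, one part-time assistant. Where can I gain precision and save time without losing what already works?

Use one friction and fit only steady-state trials. Each new friction brings large early errors that pull the rate down, so it partly reflects people's first guess. In your existing blocks, expand a window backward from the last ten trials, keep the one whose robust mean error has the narrowest confidence interval, check it's flat near zero, and refit there.

Your slope also mixes correction with motor noise: independent scatter alone gives -1. Compare against shuffled errors, and recheck the blur effect. To separate out noise, add random shifts to the displayed stopping point, about the size of people's scatter, and regress the next change in release (in distance units) on them. That's a different rate, so keep those blocks separate and don't window them.

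Handle return costs 12 minutes, so motorise it or overlap it with the puck's slide. Keep about 200 trials, fit hierarchically, and test working memory online.

Pilot 20 people twice with both block types, keeping the blur contrast. Look for retest reliability around 0.7, at which 120 people can detect true correlations of roughly 0.3 to 0.35.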